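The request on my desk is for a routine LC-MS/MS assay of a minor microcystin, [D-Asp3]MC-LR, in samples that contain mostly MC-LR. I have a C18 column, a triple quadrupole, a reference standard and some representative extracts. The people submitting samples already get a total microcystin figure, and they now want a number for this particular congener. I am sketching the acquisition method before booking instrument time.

What else could weigh the same and elute there? Several demethylated forms of MC-LR appear at 981.5, and some that lack an Adda backbone methyl can sit almost exactly under my analyte. Tuning for intensity would lead me to 135.1 and 213.1, which they also produce. I could pass every routine identity check and still overreport, by roughly their amount divided by my analyte's. That matters most when the analyte is scarce.

So I will trade signal for selectivity, measuring on 539.3 and confirming on 375.2. The interfering forms shift those fragments to 553.3 and 361.2, and shift 599.4 to 585.3, so those three get channels too. [Dha7]MC-LR does give 539.3, which means chromatography has to deal with it. It should emerge with MC-LR, just after my target, and I will verify that.

A clean standard cannot expose the interference, and typical levels are not established. My test will be whether real extracts give matching concentrations on 539.3 and 375.2 but more on 135.1. I will base detection and quantitation limits on the selective pair, concentrating extracts if necessary.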